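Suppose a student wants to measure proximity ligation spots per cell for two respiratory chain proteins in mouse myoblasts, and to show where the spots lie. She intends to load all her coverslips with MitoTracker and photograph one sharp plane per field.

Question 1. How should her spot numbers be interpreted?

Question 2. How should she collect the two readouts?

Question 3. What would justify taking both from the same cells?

Answer 1. A quick tally would understate whole-cell numbers, because one plane misses spots. MitoTracker-loaded human cultures also show fewer spots, possibly through the dye and possibly through imaging depth alone, so mouse cells warrant checking.

Answer 2. As a precaution, she should count dye-free whole-cell projections and locate spots in single planes on parallel stained coverslips.

Answer 3. She would need identically imaged projections of dye-loaded and vehicle-treated cells in every condition. The loss, 1 − (stained/unstained spots per cell), must be small beside her effect and similar across conditions. Until then, she should keep two sets.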